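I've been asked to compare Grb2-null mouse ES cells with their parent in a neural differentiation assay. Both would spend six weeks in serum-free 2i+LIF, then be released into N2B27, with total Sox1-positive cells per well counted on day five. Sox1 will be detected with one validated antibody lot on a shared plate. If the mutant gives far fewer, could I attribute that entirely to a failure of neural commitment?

Staining variation would be most people's concern, but one lot on one plate largely disposes of it.

I keep returning to the six weeks beforehand, which we treat as neutral for a signalling mutant. Conditions that preserve a cell's identity needn't preserve its rate of division, and a total count confuses fewer cells with fewer responders. If the mutant entered the assay growing poorly, I would overstate its commitment defect.

Grb2 acts downstream of FGF receptors, and Fgf4-null ES cells can slow severely in long-term serum-free 2i+LIF even though MEK is inhibited. With the cause unknown, I can't assume that Grb2 mutants do likewise, but I should check.

I'll score the Sox1-positive fraction as well as the total, and record cumulative doublings over all six weeks, with and without serum. If serum closes a growth gap, I'll handle both lines as advised for Fgf4-null cells: maintenance on fibronectin in 2i+LIF plus 10% fetal bovine serum, then at least one day without serum before starting differentiation.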